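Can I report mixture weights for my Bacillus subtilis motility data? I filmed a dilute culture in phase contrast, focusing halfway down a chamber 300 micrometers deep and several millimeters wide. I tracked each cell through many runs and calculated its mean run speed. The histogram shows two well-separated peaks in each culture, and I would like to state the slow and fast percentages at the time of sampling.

Your speeds come from cells swimming through open liquid, far from any surface. Per-cell scores can exaggerate the slow fraction when bacteria sit in cell-sized traps, where capable swimmers can enter prolonged slow spells and be mistaken for a separate type. In the middle of a chamber 300 micrometers deep, that confinement is absent.

So yes, fit two Gaussians to the per-cell speeds, check the fit, and report the weights as the slow and fast fractions of tracked cells. Resample cultures and cells for confidence intervals.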